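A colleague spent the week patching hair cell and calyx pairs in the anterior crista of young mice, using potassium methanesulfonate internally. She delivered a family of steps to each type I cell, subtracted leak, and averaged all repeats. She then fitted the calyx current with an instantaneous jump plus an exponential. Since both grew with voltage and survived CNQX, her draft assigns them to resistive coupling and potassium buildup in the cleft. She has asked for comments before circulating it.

The draft needs to show that the hair cells were intact while these responses were collected. A potassium-filled electrode that has come unsealed delivers K+ to the calyx by ionophoresis. The resulting current can be time-locked, graded, two-component and resistant to CNQX, so it meets every criterion she used.

The most valuable revision is to undo the averaging and leak subtraction and inspect each block's presynaptic trace. Holding voltage divided by holding current should be above about 100 MΩ, whereas something near 10 MΩ is essentially an open electrode. Steps of ±10 mV about −100 mV should charge a membrane and leave visible transients. The current-voltage plot, corrected for pipette offset, should bend as channels activate, and tails should follow the steps. A straight line through the origin marks failure. She should not sort by amplitude, because a healthy cell can reach 80 nS against a failed electrode's 100 nS.

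The calyx offers corroboration. Her fit covers only the onset, so she should measure the offset too. Mirror-image jumps favour the artifact, while real responses from negative holding potentials develop gradually and end with a sharp fall and a multicomponent decay. She should also fit the calyx's relaxation to its own +10 mV step. A time constant within roughly 10% of her evoked one counts against transmission.

She should remove failed blocks and any without a presynaptic record. These limits are only guides, and following each pair over time may help expose partial failures.

The remaining pairs can then test her buildup interpretation. From hair cell end-of-step and immediate tail currents, with series-resistance-corrected voltages, she should compute G = (Iss − Itail)/(Vss − Vtail), then Erev = Vss − Iss/G. Larger outward currents should shift Erev positive. In separate pairs, 15 mM 4-aminopyridine plus 30 mM TEA in the hair cell pipette should almost eliminate both cells' evoked currents. Calyx action currents appearing without delay in the hair cell would support fast coupling.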